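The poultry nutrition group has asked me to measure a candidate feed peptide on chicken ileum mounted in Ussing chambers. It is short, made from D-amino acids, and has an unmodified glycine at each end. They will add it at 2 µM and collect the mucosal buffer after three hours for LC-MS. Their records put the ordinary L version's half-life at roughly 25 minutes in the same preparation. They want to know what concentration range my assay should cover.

I should size this assay on a half-life only about twice that of the L version, so 50 minutes. Glycine is achiral, which means the switch to D-amino acids left both terminal residues unchanged. Brush-border peptidases can still trim them despite their D neighbors. Standards clustered near the dose could miss the final samples entirely.

The fraction remaining is 2^(−t/half-life), with t counted from dosing. At 180 minutes, that gives about 8%, or 165 nM. Halving and doubling my estimate, to 25 and 100 minutes, gives a planning range of about 0.7% to 29%.

I would normally calibrate from 1% of the dose to above it, but that margin argues for 10 nM to 2.5 µM. The lowest level must remain measurable after quench dilution. Any L control may end up below 1%.

My acquisition list needs the products missing the N-terminal glycine, the C-terminal glycine, and both. D-substitution can change which dominates, so the L version's main fragment is an unreliable guide.

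The doubling rests on thin evidence, and results differ between labs, so I need to check it on chicken tissue. I will request a pilot sampled at 0, 15, 30, 50, 75 and 100 minutes, keeping their tissue condition, exposed area and bath volume. A fit of ln(concentration) against time gives the half-life as −0.693/slope. I will look for curvature before extending that line to three hours. Fragments should also rise as the parent falls, since uptake or adsorption could otherwise explain the loss.

If the group later measures activity, they should test the main fragments together with the parent. Fragments in large excess can inhibit a parent's effect, though their importance at naturally formed levels is uncertain. If they switch to a capped, cyclic or D-ended design, I will drop the twofold estimate, because those may last far longer.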